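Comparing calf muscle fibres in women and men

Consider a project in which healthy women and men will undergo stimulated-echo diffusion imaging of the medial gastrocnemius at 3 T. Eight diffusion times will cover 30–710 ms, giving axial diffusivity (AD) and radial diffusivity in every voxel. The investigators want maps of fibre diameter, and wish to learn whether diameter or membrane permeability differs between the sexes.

The random permeable barrier model describes radial diffusivity through a free diffusivity D0, a membrane time scale τ and a density parameter ζ. These give the diameter, 2√(D0·τ)/ζ, and the permeability, √(D0/(4τ)).

It is customary to equate D0 with AD, but the remaining parameters then absorb any discrepancy. For simulated signals, a D0 that is 0.3 µm²/ms too high makes diameters roughly 30 µm too small, and one equally low makes them roughly 100 µm too large. Permeability moves the opposite way. Since AD differs between the sexes, their errors cannot be assumed equal. Nor is anatomical plausibility a test, for random parameters within sensible ranges also pass it.

The analysis therefore begins with region-averaged curves, fitted with all three parameters free by least squares or dictionary matching. D0 should come out near 0.9 times the mean AD at times above 50 ms. That figure derives from a single scanner, so the cohort's own ratio should be calculated. Whether AD overstates D0 or the fit understates it is unknown.

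Maps can then be made by dictionary matching with D0 held at that ratio times AD. This reduces noise relative to free fitting, although it has not been shown to be more accurate than using AD. Because τ otherwise drifts toward its upper bound, it must also be restricted, for example to 350–750 ms. Check this window against the cohort's mean regional τ, and try recalibrating if they conflict. Most diameter bias survives the restriction.

The decisive step is to repeat the regional fits with D0 at AD, at the fitted ratio and at a lower value, setting each sex difference beside that from the free fits.

Permeability should receive no physiological reading, as it largely mirrors AD when τ is restricted and is unreliable when τ is released. Report a sex difference in diameter, with its dependence on D0, only when its direction holds throughout. Otherwise leave it unresolved.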